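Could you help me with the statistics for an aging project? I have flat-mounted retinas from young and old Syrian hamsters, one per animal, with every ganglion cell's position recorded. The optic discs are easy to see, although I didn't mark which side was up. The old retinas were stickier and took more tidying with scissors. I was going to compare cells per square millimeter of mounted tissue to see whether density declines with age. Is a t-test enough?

Settle where you measure before choosing a test. Your scissors probably removed outer retina, which holds relatively few ganglion cells. That would make the old animals look denser than they are and could mask a decline. Switching to totals won't rescue you, because trimming lowers those.

Without orientation marks, I would use this approximation.

1. At a single scale, outline the tissue, omitting relief cuts, and mark each disc.
2. Find each mount's shortest distance from the disc to its outer margin, ignoring the sides of relief cuts.
3. Take the smallest of these distances across both ages as everyone's radius.
4. Divide the cells within that radius by the tissue area within it, excluding holes and folds from both.
5. Run your test on those values, one per hamster.

Show your original densities as well, so readers can see how much coverage matters. Compare mount areas between ages and examine the edges, since eye size and shrinkage can also differ. Your conclusion will apply only inside that circle.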